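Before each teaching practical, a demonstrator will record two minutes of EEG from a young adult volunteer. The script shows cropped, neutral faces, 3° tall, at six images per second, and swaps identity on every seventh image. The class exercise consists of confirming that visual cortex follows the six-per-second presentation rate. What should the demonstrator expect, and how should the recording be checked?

1. Read the spectrum at 6 Hz, because that base response is what the exercise asks about. Expect it to be significant in almost every volunteer. Faces of 3° cause trouble when the target is the identity response, which they weaken enough that it is often missed in two minutes. They are adequate for confirming visual synchronization.
2. Use the posterior electrodes, where visual responses are strongest. Subtract the mean amplitude of neighboring frequency bins from the 6 Hz amplitude and divide by those bins' standard deviation. Accept z > 1.64 as evidence of a peak above the noise.
3. Draw no conclusions from a missing peak at 6/7 Hz. It does not bear on this exercise, and it does not show that the volunteer is poor with faces.
4. If the 6 Hz peak is absent, inspect electrode contact and display timing, and confirm that the volunteer was watching, since each can spoil a recording.
5. Once the peak passes, record synchronization as confirmed and use the script unchanged.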